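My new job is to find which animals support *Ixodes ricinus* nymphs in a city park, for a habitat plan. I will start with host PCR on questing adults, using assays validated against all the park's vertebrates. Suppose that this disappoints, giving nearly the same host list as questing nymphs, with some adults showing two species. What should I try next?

Cross-reacting primers are the obvious suspect, but the validation covers that. What bothers me is inferring a source from material that has had ample time to persist elsewhere. Such material need not mark its supposed origin: a nuclear RNA spot can sit far from its gene, perhaps after drifting. Here, DNA from the first meal could make my two lists converge, and I would wrongly decide that both stages use the same animals.

Larval DNA can remain after two molts, so even my single-host adults are ambiguous, and the doubles may be two true meals. More sensitive PCR won't date them. I'll mark all adult results as stage unresolved, keep doubles with clean controls, and next collect nymphs directly from animals. Since published experience is inconsistent, I'll also check for larval DNA in adults reared on a different blood at each stage.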